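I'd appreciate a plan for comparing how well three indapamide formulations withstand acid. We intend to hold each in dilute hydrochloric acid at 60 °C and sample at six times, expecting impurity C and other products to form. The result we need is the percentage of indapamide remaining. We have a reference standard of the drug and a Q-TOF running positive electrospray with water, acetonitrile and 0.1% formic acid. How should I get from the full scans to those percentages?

A hurried analysis that added in the signal two hydrogens below the drug's mass could count dehydro-indapamide, a degradation product, as surviving drug. Looking that far below [M+H]⁺ is useful when the target is impurity C, which may give mostly m/z 147.0917 and only a little 149.1073. You are measuring indapamide itself, so ordinary extraction at 366.0674 is correct.

Begin by injecting the reference standard in full scan at low collision energy. Extract 366.0674 with a starting window of ±0.003 Da, and note when the peak elutes.

Next, build a calibration series reaching from the lowest level you need to report to just above the starting concentration after dilution. Choose that dilution so the earliest samples fall within the linear range, because a saturated starting peak would hide part of the loss. Spike a known amount into a placebo extract of each formulation to check recovery, and use matrix-matched calibrants if the excipients alter the response.

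Set up replicate vessels for each formulation and take a starting sample from each once the drug has dissolved. At every sampling time, cool and neutralise the aliquot, dilute it by the same procedure, and analyse it promptly. Place blanks and a repeated check standard through the sequence to reveal carryover and drift.

Then integrate the 366.0674 peak at the reference retention time and convert its area to concentration. The percentage remaining is 100 times the concentration at a given time, divided by that vessel's starting concentration.

Finally, plot the mean percentages and their spread against time, and rank the formulations by how slowly the parent disappears.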